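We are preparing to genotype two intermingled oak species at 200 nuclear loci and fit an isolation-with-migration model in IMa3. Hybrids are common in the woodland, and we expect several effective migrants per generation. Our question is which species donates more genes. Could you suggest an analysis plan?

Start with three runs differing only in seed, and compare Nm in both directions, halving IMa3's 2Nm values. In G-PhoCS, Heliconius and simulated data yield conflicting amounts and directions across runs above an Nm of about 1. That is unproven for oaks in IMa3, but a lone run would hide it.

At such levels, name a donor only if your runs agree and simulations mirroring your design recover one-way flow without inventing asymmetry under equal flow. Otherwise, describe exchange as high and leave its exact rate and direction undetermined.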